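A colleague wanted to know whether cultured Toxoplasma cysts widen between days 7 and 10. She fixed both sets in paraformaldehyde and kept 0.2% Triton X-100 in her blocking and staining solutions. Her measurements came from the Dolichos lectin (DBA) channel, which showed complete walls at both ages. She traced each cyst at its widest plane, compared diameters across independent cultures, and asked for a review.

Her approach is sound. Continuous detergent misleads when the readout is a membrane-associated protein such as GRA5, which can be stripped from older cysts and seem to have relocated. She measured the lectin-stained wall, which withstands Triton and was fully visible at both ages. A separate set with brief saponin treatment would add nothing to this size comparison. She should keep her protocol, apply one tracing rule throughout, average the diameters within each culture, and report the difference between ages with its confidence interval.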